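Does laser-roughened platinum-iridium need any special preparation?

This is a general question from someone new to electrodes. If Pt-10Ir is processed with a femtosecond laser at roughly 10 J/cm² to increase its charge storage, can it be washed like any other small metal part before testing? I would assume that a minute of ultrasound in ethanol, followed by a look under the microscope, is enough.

Best answer: Even that short wash breaks bits up to about 10 µm off the structure you just made. Looking only afterward can fool you, since the metal remains visibly well textured.

Use CO₂ snow: lase the area in portions and spray each as it is done, aiming about 30° above the stage. Compared with ultrasound, it preserves more capacitance, generally preserves more charge storage, and holds the shape about as well in short-term cycling. The bits it removes reach only about 4 µm. Save the bath for untextured parts.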